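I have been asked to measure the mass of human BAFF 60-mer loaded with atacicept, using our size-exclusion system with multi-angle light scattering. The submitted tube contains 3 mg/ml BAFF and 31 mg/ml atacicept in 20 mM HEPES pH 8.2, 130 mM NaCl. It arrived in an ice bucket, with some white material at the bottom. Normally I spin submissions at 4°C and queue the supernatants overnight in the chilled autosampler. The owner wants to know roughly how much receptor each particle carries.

I need that white material. This complex drops almost completely out of solution on ice and comes back as intact, coated particles at room temperature. My normal spin would probably leave me measuring free atacicept.

First I will suspend the sediment, let a few microlitres warm on the bench, and chill them again. If the cloudiness goes and returns, I will spin the rest briefly at 4°C and dissolve the pellet in the same buffer at room temperature. The supernatant stays until I have checked it for BAFF.

The instrument matters just as much, because the autosampler could precipitate everything again. I will turn off its cooling and have the clarifying spin, buffer, column, detectors and collector at room temperature.

An early peak could contain aggregates that inflate the mass. I will check it for both proteins on a gel and request negative stain beside bare BAFF, expecting about 340 Å against 220 Å. Recovery is not established, so I will measure it. Irreversible crosslinking becomes my suspect only if warming fails.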